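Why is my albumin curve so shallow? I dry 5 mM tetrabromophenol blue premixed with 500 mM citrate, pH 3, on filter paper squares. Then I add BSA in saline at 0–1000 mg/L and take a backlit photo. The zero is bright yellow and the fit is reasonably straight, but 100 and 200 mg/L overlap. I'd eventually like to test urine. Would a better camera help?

Curves like this often arise when a dipstick recipe is moved onto filter paper. The acid keeps the blank yellow, but it can also suppress the response to protein. Before buying a camera, try pH 4, which may double or triple your slope. The explanation isn't settled, and the evidence is thin enough that you should check it yourself.

Use 100–250 mM citrate, because 500 mM can sacrifice sensitivity in saline, and dry the buffer and dye in separate applications. In a single sitting, run three replicate curves each at pH 3, 4 and 5, taking red values at 15 minutes. Look at slope, straightness and LOD = 3.3 × SD(intercept)/|slope|. Accept a greener zero if those improve. Then adjust the citrate concentration, rechecking pH after a big change.

Urine brings its own buffer, which can overwhelm yours and mimic protein. Compare urine-based standards with the saline ones. If they disagree, go up to 500 mM at pH 4 or back to pH 3, then check spike recovery.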